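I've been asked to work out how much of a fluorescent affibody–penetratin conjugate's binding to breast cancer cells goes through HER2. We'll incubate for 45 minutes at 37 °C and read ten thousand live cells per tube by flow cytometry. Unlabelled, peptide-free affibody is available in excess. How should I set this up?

Competition is tempting, but it would equate whatever one reagent prevents with one target. If the reagent interrupts two routes, I'd count both. Adding zinc to cancel the chelator TPEN has this flaw: it also stops TPEN capturing copper, so copper's effects get credited to zinc.

My second route would be general adhesion to cells, and displacing it would inflate the HER2 share. Plain nanobody can reduce a penetratin–nanobody conjugate's binding to nominally receptor-negative cells, perhaps because the protein itself helps it stick. For an affibody that's only a suspicion, but I can't assume the blockable signal is a minimum.

I'll stain parental and HER2-knockout cells, each with and without competitor, matching cell numbers, doses and detector settings. Using linear fluorescence values, I'll deduct the knockout's decrease from the parental decrease. If the knockout doesn't shift, ordinary subtraction will do.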